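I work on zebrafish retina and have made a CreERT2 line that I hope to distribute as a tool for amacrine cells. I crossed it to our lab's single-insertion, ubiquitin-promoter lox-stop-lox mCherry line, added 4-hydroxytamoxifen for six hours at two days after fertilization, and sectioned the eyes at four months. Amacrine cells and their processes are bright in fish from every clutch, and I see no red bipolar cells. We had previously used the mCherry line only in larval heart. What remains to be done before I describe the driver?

Your mCherry insertion has never been shown to label an adult bipolar cell. Even with a nominally ubiquitous promoter, a transgene can be weak or silent in particular cell types or at particular ages. Bipolar cells could have recombined and stayed dark. Every clutch inherits the same insertion, so their agreement cannot settle this.

I would do the following, putting most of the effort into the second and third jobs.

First, map recombination with a broadly expressed, directly Cre-dependent nuclear reporter. Treat at several ages, including two days, and identify the labeled nuclei with amacrine and bipolar markers.

Second, give mCherry every chance to show bipolar cells. Use an induction that tags them abundantly, or recombine the reporter in the germline so that the offspring carry the active form in every cell. Examine these fish at four months with your usual staining and microscope settings. If their bipolar cells are dark, the missing label in your experiment says nothing about the driver.

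Third, repeat your experiment with a reporter inserted elsewhere, also checked in adult bipolar cells. Keep the driver, drug concentration, six-hour pulse and ages identical.

Fourth, count each cell class with each reporter. Report density as labeled cells per millimeter of inner nuclear layer, and composition as that class's count divided by all labeled cells. Look carefully near bright processes, which can obscure faint cell bodies.

Finally, compare the patterns. Labeling seen with both reporters is well supported. If bipolar terminals appear with only one, follow them back to marker-positive cell bodies, because amacrine processes occupy the same plexiform layer. Confirmed bipolar labeling means that the other reporter probably missed those cells.

If reporters that can display bipolar cells still show none, you can claim selectivity for this induction. Until then, write that amacrine cells were detected with this mCherry line and that other classes may also have recombined.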